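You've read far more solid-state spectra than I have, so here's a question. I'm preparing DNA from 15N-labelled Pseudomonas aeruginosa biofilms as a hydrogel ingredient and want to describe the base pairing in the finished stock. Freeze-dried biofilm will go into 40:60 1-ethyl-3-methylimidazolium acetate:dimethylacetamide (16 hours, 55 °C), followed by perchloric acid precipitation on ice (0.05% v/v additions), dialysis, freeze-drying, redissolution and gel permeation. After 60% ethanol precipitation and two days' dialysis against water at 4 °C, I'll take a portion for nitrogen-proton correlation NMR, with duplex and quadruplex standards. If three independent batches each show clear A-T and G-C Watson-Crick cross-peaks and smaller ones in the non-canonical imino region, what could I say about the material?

The first thing I would weigh is how much the preparation rearranges the DNA. Sixteen hours in warm ionic liquid and dimethylacetamide could unpair much of it. Hairpins and many quadruplexes refold in seconds to hours, well within your two-day dialysis, whereas long genomic strands may never find their original partners. Some pairing could therefore be new. That would matter for a claim about the biofilm, but you are describing the finished stock and sampling it after all those steps, so any refolded structure really belongs to your ingredient.

Acid damage looks less important. Each addition of concentrated perchloric acid supplies roughly 6 mM acid against about 2.5 M acetate in the undiluted solvent. With that buffering and the cold, extensive depurination is unlikely, and dialysis with water changes removes residual acid.

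The remaining risk is over-assigning the small peaks. Watson-Crick imino protons lie at roughly 12 to 14.5 ppm, with guanine nitrogen near 147 ppm and thymine near 159 ppm. The region around 10 to 12 ppm can contain G-tetrads, wobble pairs and other mismatches, including G-U pairs from any co-purified RNA. Your nitrogen dimension and standards will narrow the options, although overlap with a quadruplex standard is not a unique assignment. Exchange and mobility also affect intensity, so peak ratios are not population fractions.

You could say that the preparation reproducibly yields material containing A-T and G-C Watson-Crick pairs, together with weaker signals consistent with non-canonical pairing. If those match the quadruplex standard in both dimensions, describe them as compatible with G-tetrads. That is a sound qualitative description of the stock at the hydration, salt content and temperature you measured.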